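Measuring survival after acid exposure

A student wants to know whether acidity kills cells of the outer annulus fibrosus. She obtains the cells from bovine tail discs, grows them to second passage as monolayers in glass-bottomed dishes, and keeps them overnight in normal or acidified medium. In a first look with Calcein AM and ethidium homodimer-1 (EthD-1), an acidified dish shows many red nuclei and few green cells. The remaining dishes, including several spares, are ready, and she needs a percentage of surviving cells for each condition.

Stain the remaining dishes directly, and count green cells as live and red cells as dead.

That reading needs more caution when the specimen is a piece of outer annulus. There, Calcein AM can miss living cells, probably because it penetrates the dense matrix poorly, while EthD-1 still marks dead ones. Even small pieces of healthy tissue can appear almost entirely dead. Such specimens call for Collagenase P before staining (1 mg/mL, 1 hour, 37°C) and a fresh live control for every region, since a dead control cannot expose missing green signal.

These cells, however, grow as a monolayer. No dense tissue separates them from the dye, so digestion offers nothing and could detach them. The ordinary procedure applies.

1. Set aside an untreated dish as the live control. Kill a spare with 70% methanol for 30 minutes as the dead control.
2. Rinse gently with serum-free medium, because serum esterases can cleave Calcein AM outside the cells. Note whether many cells are floating before you rinse.
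3. Cover the cells with the usual monolayer mixture, starting from 2 µM Calcein AM and 4 µM EthD-1 in PBS. Incubate for 30 minutes at room temperature in darkness.
4. Choose the exposures using both controls, since a live dish alone encourages underexposure of the red channel. Keep those settings throughout.
5. Image promptly, taking at least three fields per dish at positions chosen in advance.
6. Calculate percent viability as 100 × green/(green + red), and compare conditions across independent cultures.

The live control should be overwhelmingly green and the killed dish red. If so, a mostly red acidified dish indicates real cell death. Report the figure as viability among attached cells, because dead cells that floated away were not counted.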